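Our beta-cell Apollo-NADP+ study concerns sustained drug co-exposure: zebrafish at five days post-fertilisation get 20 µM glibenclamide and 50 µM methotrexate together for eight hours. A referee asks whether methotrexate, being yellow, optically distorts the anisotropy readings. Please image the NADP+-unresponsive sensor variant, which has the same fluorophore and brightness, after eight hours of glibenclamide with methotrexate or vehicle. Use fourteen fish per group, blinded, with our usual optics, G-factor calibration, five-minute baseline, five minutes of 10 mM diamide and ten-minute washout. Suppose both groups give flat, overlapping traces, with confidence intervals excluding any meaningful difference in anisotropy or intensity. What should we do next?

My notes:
The referee's question is narrow: does methotrexate change what the detectors report when the sensor itself cannot respond? Before treating flat traces as an answer, I need to be satisfied that this control gives an artefact the same opportunity it had in the study.

Methotrexate is polar and enters larvae poorly, so much of it may stay in the bath, and some will leave during mounting. That would worry me if I were claiming the compound is optically inert at 50 µM. But these fish get the same dose, eight hours and imaging routine as the originals. Whatever remains in the medium, collects in gut or liver, or is retained in cells as polyglutamates should be equally present here. The same goes for metabolites, which a cuvette spectrum would miss.

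Could this variant be blind to the distortion? Absorption would lower intensity, while added fluorescence or unequal losses between polarisation channels would shift anisotropy. The weight of any background depends on sensor brightness, which is matched, as is the fluorophore. Its resting anisotropy may differ from the working sensor's, but contamination that happened to leave anisotropy unchanged should still add light, and I am measuring both. Direct interference with energy transfer inside the dimer would need drug within a few nanometres, which should also show as quenching.

Diamide is yellow too, and oxidation changes tissue autofluorescence, so an artefact might emerge only during the challenge. Both groups receive it on top of glibenclamide, though, and the traces cover baseline, exposure and washout. Nor would the null reflect a noisy experiment, since the intervals from fourteen blinded fish per group exclude a difference that matters.

I am confident that this result would settle the objection under our conditions. Next I will put the anisotropy and intensity traces, with their intervals, into a supplementary figure and draft the reply that methotrexate causes no meaningful optical distortion in this protocol. No further experiment is needed.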